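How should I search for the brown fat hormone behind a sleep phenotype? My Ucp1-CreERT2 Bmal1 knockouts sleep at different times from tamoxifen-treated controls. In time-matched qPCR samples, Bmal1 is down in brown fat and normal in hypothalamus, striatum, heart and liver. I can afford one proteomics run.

Most people would start with plasma proteomics, but that search assumes the effect begins in fat. Your driver can also recombine in a few choroid plexus cells despite clean qPCR elsewhere, and that tissue has its own clock. The evidence is limited to qualitative reporter labeling, so check before spending.

Adding likely organs can still miss small sites. Survey an identically induced Rosa26-tdTomato cross, including intact ventricles, then test glowing sites individually for Bmal1 deletion. If the plexus is positive, confirm the phenotype by deleting locally in fat. Name the plexus when reporting specificity.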